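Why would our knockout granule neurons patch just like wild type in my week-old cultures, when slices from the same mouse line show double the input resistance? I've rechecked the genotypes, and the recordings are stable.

Most likely, your week-old wild-type cultures aren't yet using the conductance that the knockout removes. Cultured mouse cerebellar granule neurons take about two weeks to settle electrically, so even age-matched genotypes can look alike before then. Compare wild-type input resistance between preparations: if it is much higher in culture, try days 14 to 18 after plating. Timing varies with protocol, so check that wild-type cells fire repetitively and that resting potential and input resistance have levelled off. The usual 25 mM potassium medium also alters channel expression, so include sister cultures in 5 mM potassium and a supportive serum-free medium.

Alternatively, the slice difference may depend on tonic GABA, which washes away in culture. See whether 10 µM gabazine erases the difference in slices.

Compensation by related channels is less likely. Apply a blocker of your target to wild-type cultures: no response suggests it isn't contributing, while a clear rise in resistance points to compensation in the knockout. If older cultures still match, stay with slices.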